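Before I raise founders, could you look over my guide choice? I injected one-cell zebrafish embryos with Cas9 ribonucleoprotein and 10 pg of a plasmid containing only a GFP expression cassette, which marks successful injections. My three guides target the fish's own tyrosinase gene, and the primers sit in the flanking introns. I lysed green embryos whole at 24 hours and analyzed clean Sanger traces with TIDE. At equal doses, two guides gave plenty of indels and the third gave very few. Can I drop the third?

A hasty review would blame the injected plasmid for the low score and send you off to purify nuclei. That concern applies when the sequenced target is on the plasmid, because unedited cytoplasmic copies can then hide nuclear indels. Your primers amplify a chromosomal gene, and the GFP plasmid contributes no template to that product. Whole-embryo lysate and the normal genomic dose are therefore appropriate. Rank the guides by the TIDE values you already have, drop the third, and raise founders using the better of the other two.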